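Reporter mice are meant to map gene expression, by glowing where an enzyme made under that gene's control unlocks a fluorescent marker. In the Ai65F line, however, some blood vessels glow in animals with no such enzyme. The mechanism is unknown, but the map acquires false entries.

Inducible transposon plasmids are meant to hold mobile DNA still until a mutant library is wanted. With a hyperactive enzyme, their bacterial hosts can disappear during routine passage, probably through premature jumping. Both methods rely on a construct waiting for its signal.

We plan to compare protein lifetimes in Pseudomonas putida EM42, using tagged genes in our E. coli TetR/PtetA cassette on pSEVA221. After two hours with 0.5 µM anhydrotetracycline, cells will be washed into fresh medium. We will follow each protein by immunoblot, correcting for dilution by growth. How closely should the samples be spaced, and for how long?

Any schedule assumes that removing the signal stops production. Where a construct runs unprompted, its output gets attributed to something else. Just as glowing vessels are credited to the mapped gene, new protein here would be counted as surviving protein. And like the transposon enzyme, it could be present long before induction. A short-lived protein would look stable however often we sampled.

The error could be total. This cassette is inducible in E. coli but can be nearly fully active in untreated P. putida, despite the low-copy backbone. No cause is established, and Tet performance varies widely among laboratories and designs. Before scheduling anything, therefore, test GFP in this exact plasmid by cytometry, comparing induced, never-induced and empty-vector cells of both species over two hours. Overlapping bright peaks mean that washing will not stop synthesis. In that event, change the regulator, confirm that it shuts off, and set the intervals from a pilot decay curve.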